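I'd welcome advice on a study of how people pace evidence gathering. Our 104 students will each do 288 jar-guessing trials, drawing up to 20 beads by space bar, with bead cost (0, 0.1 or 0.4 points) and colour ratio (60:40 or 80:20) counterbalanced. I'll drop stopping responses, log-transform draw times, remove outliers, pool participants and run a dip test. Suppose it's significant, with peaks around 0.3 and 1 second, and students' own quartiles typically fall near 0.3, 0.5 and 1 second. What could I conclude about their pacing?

A dip test asks whether a distribution departs from having a single peak. Applied to pooled log draw times, it doesn't know who produced each response, so two peaks could arise either because students each make both quick and slow draws, or because some students are consistently quick and others consistently slow.

Your individual quartiles separate those possibilities. If there were two kinds of student, a quick one would have all three quartiles near 0.3 seconds and a slow one would have all three near 1 second. Instead, your typical student makes about a quarter of their draws at or below the fast peak and a quarter at or above the slow one, with a median in between. That is just what a roughly even mixture within one person would give, since the lower and upper quartiles would then fall at the centres of the two components. Differences in overall speed between students therefore don't explain the pattern. You have also removed stopping responses, so the slow peak isn't simply the final decision to stop.

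You could conclude that draw times fall into two clusters on the log scale, about threefold apart, and that students typically use both paces, each for a substantial share of their draws. An interval of 0.3 seconds is close to a simple reaction time, whereas 1 second leaves room to weigh the evidence. A reasonable interpretation is that students make some draws almost automatically and pause to reconsider before others, although timing alone doesn't identify what they do during a pause.

To learn when they use each pace, plot draw times by cost, ratio and position within the trial. That will show whether the slow draws punctuate quick runs within a trial or are concentrated in particular conditions.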